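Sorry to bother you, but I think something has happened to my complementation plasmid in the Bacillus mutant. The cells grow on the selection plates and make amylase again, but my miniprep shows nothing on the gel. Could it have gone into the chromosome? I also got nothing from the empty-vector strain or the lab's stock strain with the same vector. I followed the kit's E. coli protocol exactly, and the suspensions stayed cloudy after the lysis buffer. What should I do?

Your plasmid is most likely fine, and the cells simply haven't lysed. The E. coli protocol often fails to break the thick Bacillus wall, which explains both the cloudy suspensions and the empty preps from all three strains. Nothing here points to integration.

Repeat the prep with a lysozyme step:

1. Grow 5 mL under selection to late exponential phase, around OD600 1 to 1.5. Old cultures can be harder to lyse, and too many cells will overwhelm the buffers.
2. Drain the pellet well and resuspend it completely in the usual volume of resuspension buffer containing RNase and fresh lysozyme at about 2 to 5 mg/mL.
3. Incubate at 37°C for 15 to 30 minutes.
4. Add the lysis buffer, first warming it to dissolve any precipitate. The mixture should turn clearer and viscous. Neutralize within five minutes.
5. Continue as usual, including the optional nuclease removal wash if your kit has one, and elute in 30 µL of warm buffer.
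6. Load 10 to 15 µL, ideally after cutting once with a restriction enzyme, since yields are often modest and a single band is easier to see and size.

Run the stock strain alongside as your positive control, plus an E. coli plasmid culture if you have one to check the kit. If the suspension still stays cloudy, halve the cells and use fresh lysozyme at 10 to 20 mg/mL.

If lysis looks good but the gel remains blank, the copy number may just be low. Process 10 to 20 mL with scaled-up buffers or, for a shuttle vector, transform a few microlitres into E. coli and prep it from there. Recovering the intact plasmid that way is good evidence that it is still free.

Do glance at the vector map, because some Bacillus vectors are designed to integrate, often at amyE, and never give a miniprep band. For those, confirm the strain by PCR across the chromosomal junctions.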